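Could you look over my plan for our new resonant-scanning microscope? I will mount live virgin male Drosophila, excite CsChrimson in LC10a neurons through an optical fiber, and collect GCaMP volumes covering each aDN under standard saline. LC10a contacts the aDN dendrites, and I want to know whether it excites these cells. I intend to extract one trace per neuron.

Expect flat traces, because inhibition conceals this response. After your saline recording, apply 150 µM picrotoxin plus 50 µM CGP54626 for 15 minutes, then stimulate with both still present. Also try 300 µM picrotoxin in the mixture for a larger signal. Extract the dendrites separately from your volumes, since only they respond clearly.

Picrotoxin can bring on spontaneous activity, so require light-locked responses that are missing from vehicle-only flies and treated flies raised without retinal. Report those as a pathway revealed by disinhibition, probably running through the direct contact.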